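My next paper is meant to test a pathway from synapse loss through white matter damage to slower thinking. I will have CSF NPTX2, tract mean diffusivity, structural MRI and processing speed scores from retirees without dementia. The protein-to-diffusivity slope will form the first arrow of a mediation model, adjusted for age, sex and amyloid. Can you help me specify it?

A quick analysis could present that arrow as synapse-specific when it cannot be separated from ventricular enlargement. In people like yours, NPTX2–diffusivity associations weaken and mostly lose significance after ventricular adjustment. Amyloid covariates and anisotropy masking do not flag this.

First regress ventricular volume on intracranial volume. Estimate your arrow with and without the standardized residual in the same retirees, and report both slopes with confidence intervals. Adjustment may strip out either artifact or real neurodegeneration. If the slope shrinks and its interval crosses zero, say so and leave out the claim of a specific pathway.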